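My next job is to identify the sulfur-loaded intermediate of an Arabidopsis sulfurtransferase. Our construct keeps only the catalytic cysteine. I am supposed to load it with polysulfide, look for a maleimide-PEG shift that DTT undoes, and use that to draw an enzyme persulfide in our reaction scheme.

Drawing that species commits me to what existed before labeling. Yet polysulfide-treated SoxR with one cysteine gives this same reversible shift while running partly or wholly dimeric without PEG. The label might be dismantling a sulfur bridge there, or intercepting persulfides before they couple in gel buffer.

I should check my enzyme for that behavior, so I'll reserve some loaded protein and run it label-free beside the other two samples under non-reducing conditions. If it's monomeric and the shift reverses, I'll draw the persulfide. If labeling erases a dimer, I'll note evidence of sulfur uptake and leave the intermediate's box empty.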